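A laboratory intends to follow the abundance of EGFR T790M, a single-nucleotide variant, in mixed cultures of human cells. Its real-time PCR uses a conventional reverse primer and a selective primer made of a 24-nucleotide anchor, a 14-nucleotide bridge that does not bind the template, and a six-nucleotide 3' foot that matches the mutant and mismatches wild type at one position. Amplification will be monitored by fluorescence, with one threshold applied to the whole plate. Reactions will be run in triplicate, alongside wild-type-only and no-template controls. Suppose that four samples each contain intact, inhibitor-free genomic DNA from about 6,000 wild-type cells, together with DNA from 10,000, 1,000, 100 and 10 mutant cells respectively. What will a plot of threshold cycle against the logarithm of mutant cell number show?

The fluorescence reports accumulated amplicon, and the threshold cycle reflects how many templates were successfully primed at the outset. The long anchor holds the selective primer on both mutant and wild-type EGFR, but extension requires the six-nucleotide foot to pair as well. Once a product has been made and copied, the whole primer, including its bridge, matches it and amplification proceeds efficiently. Any product started on wild type would thereafter look just like mutant product.

The main question is therefore how often wild type is misprimed. About 6,000 cells supply roughly 12,000 wild-type copies, against roughly 10–20 mutant copies in the lowest sample. Mispriming at about one thousandth of the mutant rate would equal that sample's signal and flatten the end of the plot. A conventional allele-specific primer might well do this. Here, however, one mismatch severely destabilizes an already fleeting six-base hybrid, separated from the anchor by an unpaired bubble, so discrimination of several thousandfold or more is a reasonable expectation. Priming elsewhere in the genome is unlikely to contribute much, because the foot is too short to act without the anchor and a suitably placed reverse primer is also needed.

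If the mutant were not being detected, the low samples would cross threshold together with the wild-type-only control. That control thus measures the relevant background directly, while the no-template control reveals primer dimers. Both should come up later than the ten-cell sample, or not at all.

The plot should be an approximately straight, descending line, with threshold cycle falling as the logarithm of mutant cell number rises across all four samples. Each tenfold increase should advance the signal by roughly 3.3 cycles, or somewhat more if efficiency is imperfect, giving a span of about 10–12 cycles. The ten-cell point will scatter most because few molecules are sampled, but it should remain distinguishable from wild type alone.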